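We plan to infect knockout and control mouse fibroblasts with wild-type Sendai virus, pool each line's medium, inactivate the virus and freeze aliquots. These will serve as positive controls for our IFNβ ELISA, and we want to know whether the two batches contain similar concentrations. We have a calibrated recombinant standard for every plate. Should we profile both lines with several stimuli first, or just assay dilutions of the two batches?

Drift between plates is the obvious concern, and your calibrated standard deals with it.

Comparing genotypes under a single stimulus can mislead when equal output is taken to mean an intact pathway. Wild-type Sendai can draw normal interferon from fibroblasts missing a RIG-I contributor such as TRAF6, possibly owing to its antagonists. Anyone calling a protein dispensable therefore needs other stimuli and branch readouts.

That masking could well occur in your knockout, but you are asking only what is in the tubes. The concentration is real whatever signalling produced it, and a defect under another stimulus wouldn't change it.

Just assay the batches. Run serial dilutions together, use the points within the standard curve, and label each batch with its measured concentration.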